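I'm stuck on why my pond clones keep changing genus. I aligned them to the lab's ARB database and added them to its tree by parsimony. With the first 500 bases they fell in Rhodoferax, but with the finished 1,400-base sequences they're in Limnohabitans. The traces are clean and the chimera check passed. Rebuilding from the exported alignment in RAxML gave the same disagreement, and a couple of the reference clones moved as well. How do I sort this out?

The moving references make me suspect the shared alignment or reference labels. These genera differ by so few bases that small alignment errors can change the tree, and RAxML inherits them. Full length is usually more reliable, since 500 bases can be too few, but check it too.

Remove all gaps and realign your clones and the references together in MAFFT, with type strains of both genera and all their neighbours, including Polaromonas and Curvibacter. Build trees from the first 500 bases, the remainder and the full length, using the same taxa and bootstrapping each.

If the conflict disappears, the lab's alignment, filter or references were responsible. If the short tree has weak support, it simply lacks signal. If the two parts disagree strongly, BLAST them separately, including for the wandering references, because chimeras between close relatives can pass automated checks.

Check that each reference group still forms one clade. The freshwater tribe Lhab-A2 appears to mix Limnohabitans with Polaromonas relatives, so if your clones fall there, see which part they join. The Limnohabitans part should carry the R-BT065 and Rho-BAL47 probe sites. Report anything still unresolved as Comamonadaceae.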